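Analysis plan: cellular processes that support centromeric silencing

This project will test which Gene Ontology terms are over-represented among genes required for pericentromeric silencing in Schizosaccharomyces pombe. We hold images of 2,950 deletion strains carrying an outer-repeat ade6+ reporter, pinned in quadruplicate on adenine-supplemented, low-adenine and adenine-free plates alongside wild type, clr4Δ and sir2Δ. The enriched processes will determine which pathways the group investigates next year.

The enrichment results depend chiefly on the input list, which we will define by growth on adenine-free plates. Using images in which sir2Δ is distinguishable from wild type, we will grade colony size as 1 (strong), 2 (intermediate), 3 (just above wild type) or 4 (wild type). All strains graded 1 or 2 will enter the list. Colour will neither admit nor exclude a strain.

Both readouts perform similarly for severe defects. Among intermediate strains, however, colour is expected to give only about a quarter of the proportion of known silencing genes that growth gives. Adding pink strains could dilute real enrichment and, if their colour reflects pigment handling, promote unrelated processes.

Because support for this expectation is limited, we will calculate the known-gene fraction for every class of each readout. We will extend the growth cutoff if known genes continue into grade 3, and confirm that mild mutants are represented.

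After verifying deletions by PCR, we will test terms using Fisher's exact test with false discovery rate correction, taking all scored strains as background. Conclusions will exclude essential genes and acknowledge that weak contributors may be missed.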